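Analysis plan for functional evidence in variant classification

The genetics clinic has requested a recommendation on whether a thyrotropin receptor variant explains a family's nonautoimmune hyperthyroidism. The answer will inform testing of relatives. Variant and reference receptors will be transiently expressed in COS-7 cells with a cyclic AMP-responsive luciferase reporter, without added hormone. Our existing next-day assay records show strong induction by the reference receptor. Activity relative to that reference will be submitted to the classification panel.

The reference receptor is already strongly active, so both receptors could plateau by 24 hours, making a threefold gain appear harmless. Although signaling is indirect, the primary harvest will therefore be at about 9 hours, supported by a 24-hour twofold plasmid titration from about 6 ng. Each condition will yield its own ratio of variant to reference induction over empty vector. Because this timing is only lightly supported, we will require both responses to be above background and still increasing, with equal protein levels. Matching plateau values will not count as evidence of normal function.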